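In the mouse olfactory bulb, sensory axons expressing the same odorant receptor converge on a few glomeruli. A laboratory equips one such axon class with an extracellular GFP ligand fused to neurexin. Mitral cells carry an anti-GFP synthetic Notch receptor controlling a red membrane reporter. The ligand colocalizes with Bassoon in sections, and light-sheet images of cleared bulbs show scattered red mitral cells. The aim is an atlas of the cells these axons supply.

A contact-activated receptor responds to accessible ligand whether or not a synapse is present. Colocalization with Bassoon shows enrichment, but says little about whether ligand elsewhere is sufficient to signal. In flies, well-enriched neurexin fusions can label neurons of the wrong glomerulus, and a change of species or microscope does not remove that risk.

Anatomy supplies the test, because a mature mitral cell normally sends its primary dendrite into one glomerulus. Trace that dendrite for every red cell, and count cells whose tufts lie outside the donor glomeruli. Make the same count in animals with receptor and reporter but no ligand expression. Discard any fusion that exceeds this background, however good its staining.

Include synaptobrevin and syndecan fusions, which are the better starting choices in flies. Findings vary among laboratories, and fly performance does not establish mouse performance, so both must pass the same test. Confirm that expected partners are labeled and that unlabeled cells express receptor, since a silent system also appears specific. Retest whenever ligand dose changes, and confirm new connections by paired recording or electron microscopy.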